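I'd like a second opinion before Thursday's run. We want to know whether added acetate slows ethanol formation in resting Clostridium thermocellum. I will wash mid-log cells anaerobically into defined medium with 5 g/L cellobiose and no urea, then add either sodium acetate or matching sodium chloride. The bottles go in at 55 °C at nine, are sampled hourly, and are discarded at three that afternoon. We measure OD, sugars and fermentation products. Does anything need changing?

A hasty rate taken from cellobiose disappearance alone would count released glucose as fermented sugar, but your measurements cover that, and your medium can stay as it is.

Leaving out nitrogen becomes a problem when this organism must ferment for more than about a day. Activity then fades with sugar remaining, which is why long incubations keep urea and restrict sulfur. Your bottles run for six hours, so they finish well before that stall. Sulfur restriction would only add a wait of about one doubling.

Go ahead without urea. Include bottles without cellobiose to measure products from stored glycogen, and check that OD stays roughly level. For each interval, subtract half the moles of glucose released from the moles of cellobiose consumed, and divide ethanol formed by that amount to get the yield. For the specific rate, divide the rise in ethanol concentration by biomass concentration and elapsed hours. Compare the acetate and chloride bottles over matching intervals, and describe the results as short-term rates of nitrogen-deprived cells.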